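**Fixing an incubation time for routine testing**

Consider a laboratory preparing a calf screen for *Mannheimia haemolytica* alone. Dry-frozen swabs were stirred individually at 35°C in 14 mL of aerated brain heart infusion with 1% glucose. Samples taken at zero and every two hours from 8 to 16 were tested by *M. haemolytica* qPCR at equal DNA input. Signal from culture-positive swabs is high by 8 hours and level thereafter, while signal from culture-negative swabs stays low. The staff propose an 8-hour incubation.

Stopping at a plateau is unsafe when the curve describes something other than the target. Total 16S, for example, can flatten while *Histophilus somni* is still several hours from its peak. A curve that pools positive and negative animals can also conceal an uncommon species.

Here the assay measures the only species wanted, and the positive swabs have been followed separately, well beyond the proposed stopping time. The plateau belongs to the target, so 8 hours is a sound choice. The laboratory can proceed in the ordinary way.

1. Place each swab head in its own 14 mL of brain heart infusion with 1% glucose. Include a known-positive swab, a known-negative swab and uninoculated broth with each batch.
2. Cover the vessels with air-permeable seals and stir vigorously at 35°C. Keep the vessels and stirring speed used for the original curve, since changes in aeration can alter growth.
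3. At 8 hours, pellet 1 mL from each vessel and extract the DNA.
4. Measure the DNA concentration and load equal amounts into the *M. haemolytica* qPCR, alongside standards and a no-template control.
5. Confirm that the controls behave as expected. Culture-negative swabs can give some signal, so call results against a cutoff that separates positives from negatives.
6. Before issuing routine reports, validate that cutoff on swabs that played no part in choosing it.
7. Report the organism as detected or not detected. Growth in broth changes the proportions of the community, so the final copy number does not measure how much the calf originally carried.

A longer incubation would delay the report without improving the signal. The timing needs another look only if the culture conditions change or another species is added to the screen.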